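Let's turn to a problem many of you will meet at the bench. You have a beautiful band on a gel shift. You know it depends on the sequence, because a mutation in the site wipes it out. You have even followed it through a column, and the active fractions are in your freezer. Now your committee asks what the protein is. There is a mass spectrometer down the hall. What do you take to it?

You might say eluates from wild-type and mutant beads. But sticky proteins can drown out your factor, and some factor lands in the control anyway. So set those first beads aside and swap the supernatants. Whatever passed the mutant beads goes onto fresh wild-type beads, and vice versa. Compare those second eluates. See what you've gained? Both samples have been precleared, and your control left its factor behind in round one. This hasn't been widely tested, so run your gel shift: only the final wild-type eluate should give the band.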